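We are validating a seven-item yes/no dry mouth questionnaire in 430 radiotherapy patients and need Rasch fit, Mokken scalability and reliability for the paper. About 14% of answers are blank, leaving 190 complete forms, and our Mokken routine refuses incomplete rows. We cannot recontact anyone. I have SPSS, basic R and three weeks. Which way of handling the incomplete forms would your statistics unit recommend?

I'd fit Rasch to the observed answers and use multiple imputation for Mokken and reliability.

1. Tabulate blanks by item and patient. Imputation assumes they are explainable by observed data, so don't impute "not applicable" answers, such as eating items in tube-fed patients.
2. Fit Rasch with RM() in R's eRm, leaving blanks as NA and excluding forms with fewer than two answers. Test fit on these unfilled data.
3. Create 50 datasets in mice using logistic regression and 20 iterations, including all items plus dose and time since treatment.
4. Run coefH() and check.reliability() from mokken on each. Average the estimates, pooling H's standard errors by Rubin's rules.
5. Report the 190 complete forms as a sensitivity analysis, including Rasch fit.

Allow about a week. Avoid filling blanks once with modes or predicted scores, which distorts scalability and reliability. Rounded predictions can also make a sound scale fail the Rasch fit test, because the filled answers follow rigidly from the others.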